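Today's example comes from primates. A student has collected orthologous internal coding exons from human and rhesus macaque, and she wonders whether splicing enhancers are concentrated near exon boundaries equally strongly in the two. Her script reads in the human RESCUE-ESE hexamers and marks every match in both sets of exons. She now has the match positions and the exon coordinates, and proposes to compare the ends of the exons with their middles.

When would we hesitate over such a comparison? Trouble arises when each species is scanned with its own predicted list, because one list may have an odd base composition and favour amino acids that exon boundaries avoid. A difference between predictions then looks like evolution. But look at what her script reads in. There is one list for both animals, it is the well-validated human one, and the second animal is a close relative. No difference between lists can enter her result, so she should go ahead as proposed.

First, she defines the regions identically in both species. She might take fifty nucleotides at each end, leaving out the few bases that belong to the splice site itself, and fifty from the centre as the core. She keeps the orthologous pairs in which both exons are long enough for those regions not to overlap.

Second, she counts the matches lying wholly within each region, including matches that overlap one another.

Third, she divides matches by the number of hexamer windows. A stretch of length L has L minus five windows, so fifty nucleotides give her forty-five.

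Fourth, she pools the counts within each species and compares each flank's density with the core's. She keeps the two ends separate, since they need not behave alike. A ratio above one means enrichment at that boundary.

Fifth, she takes the difference between the human and macaque ratios and puts a confidence interval on it by resampling genes, keeping orthologues together.

Finally, she can shuffle synonymous codons and scan again as a secondary test. That test is conservative, because it throws away any enhancer signal carried by the choice of amino acids.

She can then read the result in the ordinary way, as a comparison of predicted enhancer enrichment. Showing that any particular match affects splicing would still take an experiment.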